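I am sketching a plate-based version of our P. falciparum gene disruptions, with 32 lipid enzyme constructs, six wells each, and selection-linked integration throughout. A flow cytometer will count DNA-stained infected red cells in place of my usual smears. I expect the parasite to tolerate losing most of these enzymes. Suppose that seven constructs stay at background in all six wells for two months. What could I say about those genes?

A well stays at background whenever no integrant grows out, and that can happen repeatedly with dispensable genes. A cytometer sees the same absence that a smear would, and six matching wells cannot explain it. With essential genes scarce, most of my seven could be dispensable. I would report all seven as undetermined and shortlist those lacking verified knockouts for DiCre excision. After confirming deletion and any detectable protein's loss, I would count parasites for four cycles against uninduced wells, calling essential only the genes whose removal halts proliferation.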